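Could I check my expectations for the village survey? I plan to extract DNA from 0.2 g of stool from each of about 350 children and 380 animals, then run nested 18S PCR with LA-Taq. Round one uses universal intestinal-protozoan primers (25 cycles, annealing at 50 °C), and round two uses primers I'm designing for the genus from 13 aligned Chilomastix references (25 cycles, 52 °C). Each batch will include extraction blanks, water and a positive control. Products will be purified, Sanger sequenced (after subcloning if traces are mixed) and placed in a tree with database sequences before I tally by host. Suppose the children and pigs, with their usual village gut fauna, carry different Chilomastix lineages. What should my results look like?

The obvious expectation is that some children and some pigs give bands of the predicted size, and their sequences fall into separate Chilomastix clades according to host.

What could undo that? Village stool contains plenty of other protozoa, your first round is deliberately broad, and 52 °C is fairly permissive, so the new primers might pick up a relative such as Retortamonas. If you were scoring bands, that could inflate prevalence or even mimic a host difference. But you are sequencing and building a tree before counting. To mislead you, another genus would have to pass as Chilomastix across the amplified 18S region, and these genera are far too divergent for that. With relatives among your database sequences, stray products will fall outside the genus, and subcloning will separate mixtures. They would cost you some sequencing effort without entering the tally.

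So your expectation holds. With clean blanks and a working positive control, you should see children's sequences in one or more clades, probably including C. mesnili, and pig sequences in different ones.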